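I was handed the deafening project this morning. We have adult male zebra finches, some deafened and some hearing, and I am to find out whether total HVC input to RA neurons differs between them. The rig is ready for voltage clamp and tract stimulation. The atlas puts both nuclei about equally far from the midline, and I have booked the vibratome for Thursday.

My currents will come from whichever axons survive between electrode and cell. The atlas locates their endpoints, but the fibers can leave a parasagittal slice along the way, making the total too small.

I'll mount each hemisphere on a 26° wedge, medial face against the slope and dorsal side downhill. That angle is little more than bench experience, so I'll first cut one side flat in spare birds. Whichever plane gives larger maximal currents, with similar single-fiber responses, keeps more inputs. Both deafened and hearing birds will get that cut.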